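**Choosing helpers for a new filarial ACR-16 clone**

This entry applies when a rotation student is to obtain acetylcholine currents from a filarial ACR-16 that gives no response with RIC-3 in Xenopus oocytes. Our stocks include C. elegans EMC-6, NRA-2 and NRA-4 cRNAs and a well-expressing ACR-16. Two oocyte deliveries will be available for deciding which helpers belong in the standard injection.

Most people would first inject every helper together. With Brugia malayi ACR-16, that weakens or erases the small rescue that NRA-2 or EMC-6 provides individually. Other silent clones need their own comparison.

1. Split the first delivery into receptor plus RIC-3, three groups with one added helper each, and one with all three. The separate additions expose rescue that the mixture could mask. Inject 12.5 ng of each cRNA in 50 nL.
2. Test all groups with 100 µM acetylcholine on day two, including the well-expressing receptor to show that the assay works.
3. Retest on day three, because weak currents may still be growing.
4. Confirm the winner with the second delivery. Match total RNA using an unrelated cRNA, so that load can be distinguished from interference.
5. If every test group is silent, try pairs, since some receptors need combinations. If currents stay tiny or absent, swap in the well-expressing relative's intracellular loop and rescreen, treating the chimera's pharmacology as approximate.
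6. Make the best single addition standard unless a mixture equals or surpasses it.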